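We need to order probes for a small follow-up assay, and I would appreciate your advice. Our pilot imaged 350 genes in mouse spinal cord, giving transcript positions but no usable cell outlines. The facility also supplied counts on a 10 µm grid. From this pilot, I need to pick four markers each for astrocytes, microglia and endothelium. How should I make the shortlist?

Your shortlist depends on first recovering each type as a group of covarying genes. Independent component analysis can do that, but on the supplied grid it may return many one-gene components, leaving you to pick three of your four probes from noise. Wider bins, around 40 µm, gather enough molecules, and their mixed contents can still be separated.

Go back to the coordinates and rebin at 10, 20, 30, 40, 60 and 90 µm, requiring five transcripts per bin. Normalize each matrix with sctransform and extract about 100 FastICA components. Point each component's most extreme weight upward and retain those whose kurtosis exceeds 3.

Call a gene a contributor when its loading lies three or more standard deviations from the component's mean. Chart how often components have just one contributor, and at most three, at each width. Work safely above the size where these become common, since your tissue's limit cannot be assumed.

Finally, identify your three types from contributors and maps, merge duplicates, and order each type's four strongest specific, positive contributors.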